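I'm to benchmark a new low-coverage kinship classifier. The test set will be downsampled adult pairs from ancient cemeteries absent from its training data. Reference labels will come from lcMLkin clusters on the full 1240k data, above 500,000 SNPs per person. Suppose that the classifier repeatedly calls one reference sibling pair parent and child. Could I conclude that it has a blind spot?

Leakage from training isn't an issue, as the cemeteries are separate. But my answer key is itself an inference from a summary statistic. Whenever the key is wrong, a method loses marks for being right.

My labels depend on k0, the estimated fraction with no sharing by descent. If that runs high for a real parent and child, I'll record them as siblings and understate the classifier's accuracy. lcMLkin can do this even at my full coverage, with no established cause or rate, so the disagreement alone wouldn't tell me which program failed.

I'll therefore verify all first-degree labels before scoring, including undisputed ones. I'll impute each genome separately with GLIMPSE and check whether ancIBD segments over 12 cM cover nearly everything, as for parent and child, or about three quarters. I'll also smooth mismatch rates from 1 Mb windows, looking for the single level of parent and child or the three of siblings. Where both checks agree, they set the label. Other pairs stay out of the scoring.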